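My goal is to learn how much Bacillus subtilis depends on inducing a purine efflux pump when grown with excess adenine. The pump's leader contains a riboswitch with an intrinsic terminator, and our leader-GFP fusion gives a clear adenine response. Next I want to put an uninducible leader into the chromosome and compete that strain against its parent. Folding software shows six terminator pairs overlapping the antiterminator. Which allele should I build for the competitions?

The usual choice is to reverse all six pairs across the stem, removing antiterminator pairing while keeping the hairpin complementary. Its flaw is that a complementary hairpin with the original GC content and U-tract may still terminate poorly. Four reversals at the loop end can be enough. Your supposedly uninducible strain could make the pump constantly, and you might wrongly conclude that cells do fine without inducing it. A favorable predicted folding energy does not exclude this.

Choose the allele in your GFP fusion before editing the native locus.

1. Confirm which terminator pairs lend their 5′ bases to the antiterminator.
2. Starting separately at each end of that segment, reverse one pair, then two, then three, up to six. Position matters as well as number, and skipping a size can miss the few alleles that work.
3. Build a second fusion for every allele, including wild type, with the aptamer and the antiterminator's upstream strand removed. This is the decisive test of the terminator itself.
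4. Measure the complete leaders with and without adenine, together with the shortened fusions.
5. Calculate readthrough as (F − B)/(C − B), using shortened-fusion fluorescence for F, cell autofluorescence for B, and a matched terminator-free fusion for C. Accept only alleles near the wild-type value, judged against replicate spread and the size of the adenine response.
6. Read each accepted allele beside its complete leader. Low expression in both conditions supports lost antitermination, whereas high expression suggests an unintended upstream fold. Brightness in a rejected, leaky allele reflects terminator damage.
7. Check that the two series agree, and take the smallest accepted allele that stays off into the chromosome for your competitions.

Two or three reversals are a reasonable first guess, although that guess comes from just one terminator and your fusions may show otherwise. Should every allele either switch or leak, alter the antiterminator's upstream strand at positions the aptamer can spare.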